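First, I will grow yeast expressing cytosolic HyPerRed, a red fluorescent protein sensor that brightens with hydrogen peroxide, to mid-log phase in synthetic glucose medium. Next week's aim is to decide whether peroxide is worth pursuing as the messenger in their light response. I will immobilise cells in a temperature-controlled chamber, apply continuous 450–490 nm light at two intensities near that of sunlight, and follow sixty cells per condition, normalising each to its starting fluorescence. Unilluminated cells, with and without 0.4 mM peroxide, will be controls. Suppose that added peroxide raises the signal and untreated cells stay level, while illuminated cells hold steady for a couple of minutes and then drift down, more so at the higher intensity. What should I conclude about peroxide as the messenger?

A falling signal looks like evidence against peroxide, but does fluorescence still report only peroxide once the blue light is on? The added peroxide shows that the sensor responds, and the level untreated trace shows that imaging alone causes little fading. Neither control receives the continuous illumination, so neither tells me what that light does to the sensor itself.

Could blue light affect a red protein? HyPerRed is excited best near 575 nm, but it also absorbs in the blue, and mApple-derived sensors are prone to blue-light photoswitching. Continuous exposure could also bleach it, faster at higher intensity. What I measure is the amount of working sensor multiplied by its average brightness. If oxidation raised brightness by 25 percent while light disabled 20 percent of the molecules, the trace would be exactly flat. Once oxidation levelled off, continued bleaching would pull it down. Simple bleaching should be steepest at the start, so the initial plateau could conceal a rise, although brief photoactivation might also explain it.

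What else changes in an illuminated cell? The sensor dims as pH falls, and stressed yeast can acidify, which offers another route to an intensity-dependent decline. Normalising to starting fluorescence corrects for expression differences but removes neither effect, and sixty cells only measure the bias more precisely. Heating worries me much less, since the chamber is regulated and a thin layer of cells absorbs little power.

Can I separate these contributions? The peroxide-insensitive C199S variant retains the chromophore and pH sensitivity, so it should approximately reproduce the optical and pH effects without responding to oxidation.

I would keep peroxide as a candidate, because I am confident these traces cannot exclude it, and there is a substantial risk that fading hides a real increase. Next week I would include HyPerRed-C199S cells under both intensities and divide the normalised sensor traces by their matching averages. A corrected rise would justify pursuing peroxide, though it would not yet prove that peroxide carries the message.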